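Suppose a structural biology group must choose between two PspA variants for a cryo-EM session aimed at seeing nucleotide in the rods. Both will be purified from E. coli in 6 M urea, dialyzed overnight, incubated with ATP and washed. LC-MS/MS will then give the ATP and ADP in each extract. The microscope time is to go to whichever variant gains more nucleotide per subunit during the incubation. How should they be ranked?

An LC-MS/MS peak counts nucleotide from every source, and refolded Synechocystis PspA can yield ATP and ADP traces without receiving either. For p moles of treated protein, write the measured amount as

T = p(b + g) + c,

where b is the preparation's own content per mole, g is the gain, and c is assay contamination. Ranking by T/p could reward a large b. An ATP-only blank has p = 0, so it cannot supply b.

For q moles of the same batch, handled identically without ATP,

U = qb + c.

Buffer alone reveals c. Extract and inject it among treated samples, and if it shows signal, clean up and repeat.

The second equation also gives a preliminary check. Extract two amounts of untreated protein and buffer in replicate with fresh reagents, inject after clean solvent and before standards, and confirm sensitivity by spiking. Signal rising with q above the blanks locates nucleotide in the preparation, whatever its origin.

With c eliminated, the estimate to try is

g = T/p − U/q.

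Replacement of bound nucleotide cancels, leaving net gain. Measure U for each variant's batch and rank by g.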